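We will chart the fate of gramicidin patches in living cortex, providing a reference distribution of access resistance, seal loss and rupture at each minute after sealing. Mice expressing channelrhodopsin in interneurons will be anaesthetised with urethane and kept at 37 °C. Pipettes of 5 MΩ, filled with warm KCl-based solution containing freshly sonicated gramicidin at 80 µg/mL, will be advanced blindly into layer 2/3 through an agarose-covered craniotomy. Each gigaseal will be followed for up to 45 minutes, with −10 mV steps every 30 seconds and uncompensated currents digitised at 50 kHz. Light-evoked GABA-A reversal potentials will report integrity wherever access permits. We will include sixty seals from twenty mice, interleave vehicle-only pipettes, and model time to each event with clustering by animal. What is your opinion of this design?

Perforated patching grew up on exposed cells in dishes, where the approach is short and the preparation is still, so I am asking what changes inside a living brain. A blind approach needs positive pressure, which expels gramicidin and may hinder sealing. A drug-free tip would reduce that, but its contents would probably be lost during the descent, and it would add a variable delay to perforation. Because the clock starts at a gigaseal, poor sealing mainly costs attempts, and the distribution still describes the seals this method yields.

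Pulsation and breathing could dislodge or rupture patches, but agarose limits movement, and the remaining failures are what you want to measure. Vehicle-only pipettes show how often they occur without gramicidin. Loss of drug activity in warm solution is another possibility, although fresh sonication makes it a modest concern.

The more serious question is whether rupture could pass for good perforation, since both lower access resistance. Gramicidin pores exclude chloride, whereas a torn patch lets the KCl solution load the cell and drive the GABA-A reversal towards zero. That shift should be tens of millivolts, generally well beyond the effects of ongoing synaptic activity or series resistance error once access is usable. Before then, integrity cannot be tested this way, but a substantial rupture would itself provide access and appear as an abrupt change in the test response.

I also wonder about estimating access from uncompensated currents. Sampling at 50 kHz should help separate the fast pipette transient from the slower charging of the cell. Early values will be imprecise, as expected for a barely perforated membrane. Urethane may affect inhibition, but should not conceal gross chloride loading.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, and that the design will provide a useful reference for the first 45 minutes after sealing under these recording conditions.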